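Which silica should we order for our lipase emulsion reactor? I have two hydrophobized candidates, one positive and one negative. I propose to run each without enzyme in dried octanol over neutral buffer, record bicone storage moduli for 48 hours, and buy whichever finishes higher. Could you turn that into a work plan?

That ranking could reward sediment. Both types settle, and the negative one's modulus will still be climbing at 48 hours despite the dried oil.

Stand each dispersion over buffer for two days, reproducing your cell's material and oil depth, and note when haze, deposit or concentration loss first appears. Compare moduli only before that time, crediting a film only where pendant drop tension against a particle-free blank supports adsorption.

The negative silica barely shifts tension over half an hour, yet vigorous mixing gives lipase emulsions lasting weeks. So emulsify your real mixture with each, and buy the one whose emulsion holds up better.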